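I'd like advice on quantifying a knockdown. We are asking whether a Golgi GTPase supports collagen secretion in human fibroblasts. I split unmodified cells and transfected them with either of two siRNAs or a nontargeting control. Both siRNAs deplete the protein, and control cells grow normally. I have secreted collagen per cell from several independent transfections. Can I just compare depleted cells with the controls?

Yes, you can. Controls can conceal part of a gene's role when its promoter has been replaced to make it switchable, since they may be impaired before repression begins. That design calls for wild type and a native-promoter add-back. You started with unmodified cells, so your controls retain both alleles under their own regulation.

Divide each knockdown value by the nontargeting value from the same transfection. Average the log ratios, calculate a confidence interval and convert back. Check that the two siRNAs agree, and report the effect alongside the degree of depletion.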